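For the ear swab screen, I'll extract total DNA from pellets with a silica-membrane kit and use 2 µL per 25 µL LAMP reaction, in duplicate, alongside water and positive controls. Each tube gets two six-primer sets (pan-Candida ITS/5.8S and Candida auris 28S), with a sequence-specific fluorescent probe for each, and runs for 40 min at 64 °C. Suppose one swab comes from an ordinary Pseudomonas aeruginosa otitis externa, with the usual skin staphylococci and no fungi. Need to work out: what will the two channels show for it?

The extract will contain plenty of Pseudomonas DNA, some staphylococcal DNA and human DNA, but no fungal template. Both primer sets target fungal ribosomal DNA. Bacteria have no 5.8S gene or equivalent fungal ITS sequence, and their 23S gene is only distantly related to the 28S target.

Could twelve primers find enough chance matches in all that bacterial DNA to give a false signal? An occasional primer may anneal somewhere, but exponential LAMP needs at least six regions matched in the right order and orientation within a few hundred bases, at 64 °C. That is very unlikely in either bacterial genome, even at a heavy load. The more familiar nuisance with so many primers is late amplification from primer interactions. This would light up an intercalating dye, but here the product must also carry the sequence recognised by a probe. Bacterial or primer-derived products should not, and the water control contains the same primer mixture. Bacterial cross-reaction is therefore not a realistic reason to expect a signal.

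The positive controls should rise in their respective channels, and the water should remain flat. For this swab, both the pan-Candida and C. auris channels will stay at baseline in both duplicates throughout the 40 minutes, with no time to positivity. Record it as Candida not detected and C. auris not detected.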